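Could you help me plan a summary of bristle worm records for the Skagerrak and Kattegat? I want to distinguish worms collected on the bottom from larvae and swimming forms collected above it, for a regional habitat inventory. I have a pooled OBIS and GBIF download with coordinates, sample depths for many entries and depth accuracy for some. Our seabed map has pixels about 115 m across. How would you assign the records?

Assign them in a way that shows what you lose. Across pooled northern European marine records, about half of those with a depth fall beneath the seabed value of their pixel. Simply discarding these would hide a major change, and a mismatch cannot tell you whether the depth, position or map is at fault.

1. Since results differ between labs, start with a random sample of your worm records that have depths. Count known bottom dwellers and other taxa before and after the pixel comparison. A large decline in either means that filtering is reshaping your inventory.
2. Exclude entries reported deeper than 500 m but located on that contour's shallow side. This normally catches very few, since shallower reports cannot fail.
3. Compare the rest with their pixels, allowing for stated depth accuracy, and mark each as planktonic, benthic or below the seafloor.
4. Retain the last class with a flag, outside the habitat totals.

If few benthic worms remain, do not infer poor seabed sampling from that alone. Present the inventory with one loss figure for the contour and another for the pixels.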